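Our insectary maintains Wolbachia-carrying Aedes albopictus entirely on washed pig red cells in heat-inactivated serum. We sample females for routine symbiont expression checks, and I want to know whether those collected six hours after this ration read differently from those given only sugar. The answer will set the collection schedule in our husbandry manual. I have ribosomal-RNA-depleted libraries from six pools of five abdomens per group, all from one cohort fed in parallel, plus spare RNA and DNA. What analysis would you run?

Compare the ration with sugar directly, using the groups you have. Heated serum causes trouble when it stands in for natural blood, because heating removes activities that mosquitoes and their symbionts may respond to. That kind of claim needs a matched unheated group. Your question concerns the very diet your colony eats, so an extra group would not change the schedule.

1. Check library quality and confirm that Wolbachia is detected in every pool.
2. Map reads to the host and symbiont genomes together, excluding residual ribosomal reads and ambiguous matches. Bacterial reads may be only around one in a thousand, so check that the counts are adequate.
3. For each pool, divide Wolbachia reads by host-mapped reads and multiply by one million.
4. Before comparing groups, decide how large a shift would alter the interpretation of a routine check.
5. Take log2 of the abundances and estimate the ration-minus-sugar difference with a 95% Welch confidence interval. Each pool counts as one replicate. Convert the estimate and its limits back to fold changes.
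6. Verify with RT-qPCR on the spare RNA. Calculate 2^−ΔCt, where ΔCt is groEL Ct minus RP49 Ct, after confirming that RP49 is stable between groups.
7. If expression differs, run qPCR on the DNA to see whether bacterial numbers changed too.

If the whole interval falls within your tolerance, the manual can allow collection either from sugar-fed females or six hours after the ration. If it lies outside, specify one feeding state for all checks. If it straddles the limit, keep to one feeding state until more pools settle the matter.

In the manual, give the recipe and state that the result applies six hours after the standard ration containing heat-inactivated serum. That is all your scheduling decision requires.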